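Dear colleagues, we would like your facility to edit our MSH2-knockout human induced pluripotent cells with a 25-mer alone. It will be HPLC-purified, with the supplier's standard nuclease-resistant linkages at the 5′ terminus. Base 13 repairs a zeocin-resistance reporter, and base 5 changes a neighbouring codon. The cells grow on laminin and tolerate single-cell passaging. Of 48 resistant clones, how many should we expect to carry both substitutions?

Possibly only a handful. You are relying on two sites travelling together, although just one is under selection and the bonds joining them are ordinary. Resistance to digestion is local: it can stop a strand being nibbled from the end while leaving it open to cleavage elsewhere.

In mouse embryonic stem cells without mismatch repair, base 5 usually parts company with base 13, probably through the action of an endonuclease, and terminal protection makes no difference to this. If your human cells behave alike, you would get about five double edits and pay to expand more than forty unwanted clones. That is an extrapolation from one mouse reporter, so we would test it before taking on the full job.

Please supply two oligos, each with a locked nucleic acid at 13 and ordinary DNA at 5. One should have a plain backbone. In the other, move the protection inward so that exactly three phosphorothioates follow the codon change, joining bases 5 to 6, 6 to 7 and 7 to 8. In mouse cells this keeps the outer change in most clones, and leaving a three-base gap before the block roughly halves retention. We will measure colonies per cell and the doubly edited fraction for each, and quote for whichever gives the larger product.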